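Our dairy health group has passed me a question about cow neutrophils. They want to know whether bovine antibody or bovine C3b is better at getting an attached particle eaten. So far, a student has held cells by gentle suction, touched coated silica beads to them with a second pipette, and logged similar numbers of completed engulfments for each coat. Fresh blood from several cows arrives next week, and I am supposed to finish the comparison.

What I need is the fate of beads that cells catch by themselves. The log tells me what happens when a person arranges the encounter. Human neutrophils can treat both coats alike on a pipette and still leave many C3b beads outside in suspension. Handling or firmer contact might explain that, though the cause is unsettled. I cannot assume either a tie or the human order for cattle, so I will measure it with free mixing and save the rig for speed and tension.

First I will couple an Atto647 oligonucleotide covalently to the beads and add the opsonins at matching densities, keeping an unopsonized batch. I will shake about ten beads per cell without serum at 37°C, starting with 10–25 minutes. A coating titration will keep me below the plateau, where I could get another misleading tie.

Then the tubes go on ice and each is halved. One portion gets buffer, and its partner gets the complementary strand bearing BlackBerry Quencher, at 1 µM final. After ten cold minutes I will fix both. Only swallowed beads should stay bright in the treated portion.

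On the cytometer I will gate loose beads and neutrophils separately from the same acquisition. Quenched over unquenched fluorescence for loose beads gives r, which ought to be almost zero. The background-subtracted means of all neutrophils give Q with quencher and U without. My answer is (Q/U − r)/(1 − r), compared within each cow, assuming the dye is equally bright after uptake. Counting positive cells would mislead me, since one bead inside hides any number stuck outside.

I will verify locations by confocal imaging, and separately score adhesion and spreading after 30 minutes on equally coated coverslips, including cells that never start. Before blaming the pipette for any disagreement, I must match bead size, temperature, antibody source and cell preparation. I will also tell the group that bacteria may rank differently from beads.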